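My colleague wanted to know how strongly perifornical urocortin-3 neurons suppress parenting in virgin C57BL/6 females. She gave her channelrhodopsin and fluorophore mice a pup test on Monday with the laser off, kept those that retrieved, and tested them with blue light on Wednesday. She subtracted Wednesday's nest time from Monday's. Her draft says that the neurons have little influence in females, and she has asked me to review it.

Monday's session undermines that conclusion. A virgin learns parenting while being tested, and a single first encounter without stimulation can leave her parental despite later activation of these neurons. Keeping only retrievers does nothing to undo that lesson. The subtraction could be near zero even in animals that were originally susceptible.

Reanalysis cannot restore their inexperience, so I recommend a fresh cohort of roughly fifteen females per group. Accustom them to the room and tether without pups. Give light at the very first encounter, withhold it at the second, and restore it at the third, at fixed intervals and identically in fluorophore mice. Limit each encounter to five minutes, ending it at once after any bite. Keep every non-retriever and censor her latency.

The deciding test is the group-by-session interaction. Look for controls getting better while channelrhodopsin females slip back on the final day, even if they looked alike initially.

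Support for this order effect is slim and is strongest for retrieval latency. Spare naive females started without light would let her check it.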